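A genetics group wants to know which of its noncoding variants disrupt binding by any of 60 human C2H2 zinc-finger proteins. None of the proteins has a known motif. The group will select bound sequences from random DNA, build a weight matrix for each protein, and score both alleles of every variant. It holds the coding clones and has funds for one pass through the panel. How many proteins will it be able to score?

Scoring requires a motif, and a motif arises only when captured protein selectively retains DNA. Fluorescence and western bands show merely that protein exists. Therefore, scorable proteins = N × p, where p is the chance of enrichment.

For these arrays, p depends heavily on source: roughly 1/2 for wheat germ extract, 1/6 for human cell lysate despite its native origin, and 1/10 for E. coli-based translation. With N = 60, expect about 30, 10 or 6. So express the panel in wheat germ. These rates are approximate, and matched constructs run together will check them.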